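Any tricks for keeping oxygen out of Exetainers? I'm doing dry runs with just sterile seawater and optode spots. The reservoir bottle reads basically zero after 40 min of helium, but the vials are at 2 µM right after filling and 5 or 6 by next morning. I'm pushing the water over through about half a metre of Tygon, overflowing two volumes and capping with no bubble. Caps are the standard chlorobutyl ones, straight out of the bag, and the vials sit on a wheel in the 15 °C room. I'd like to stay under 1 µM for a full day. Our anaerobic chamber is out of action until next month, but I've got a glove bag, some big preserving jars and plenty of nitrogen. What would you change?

I'd replace the Tygon and degas the caps. The initial 2 µM is probably entering through the tubing and during filling, while the overnight rise is typical of oxygen coming out of fresh chlorobutyl septa.

- Use stainless steel or PEEK for the transfer line, with the shortest possible Viton joints. Flush it with sparged water, fill from the bottom, overflow three volumes and cap immediately. Filling in the glove bag after three nitrogen flushes also removes the brief exposure to air.

- Put the caps in a nitrogen-flushed preserving jar today, ideally with oxygen absorber sachets, and reflush daily at first. A few days helps, but two weeks or more is better. Prepare plenty and open the jar only in the glove bag, since the rubber takes oxygen up again.

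- Incubate the vials in another nitrogen-flushed jar with fresh absorbers, padded and strapped to the wheel. Stick a spare optode spot inside to reveal leaks. If the jar is too heavy, use a heat-sealed foil bag with absorbers. The glove bag alone is too permeable to trust overnight.

To check each fix, compare the old and new lines by reading straight after filling. Then use the new line to compare fresh and degassed caps, inside and outside the jar, with three vials each over 24 hours. Calibrate zero with fresh sulfite solution at 15 °C and read at that temperature, because small offsets matter below 1 µM.

If oxygen still creeps up, or you can't wait for the caps, introduce a 2 mL helium headspace. In a 12 mL vial, it will hold nearly 90% of the oxygen at equilibrium, and flushing it again after shaking removes most of what got in during filling. You'll need to account for any gaseous products partitioning into it. If you can't have a headspace, use ground-glass stoppered bottles submerged in nitrogen-sparged water, which avoids rubber altogether.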